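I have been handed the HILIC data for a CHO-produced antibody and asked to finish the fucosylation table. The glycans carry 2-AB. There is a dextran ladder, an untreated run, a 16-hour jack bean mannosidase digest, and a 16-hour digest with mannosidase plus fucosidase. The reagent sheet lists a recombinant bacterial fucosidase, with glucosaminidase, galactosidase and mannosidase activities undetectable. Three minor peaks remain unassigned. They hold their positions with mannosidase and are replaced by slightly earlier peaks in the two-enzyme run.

My first question is whether adding the fucosidase could have done anything besides remove fucose. With enzyme purified from bovine kidney, it could. That material may carry up to about 0.2% β-N-acetylglucosaminidase, apparently enough to uncap a minor GlcNAc-terminated glycan overnight and leave it open to mannosidase. I would then need a separate glucosaminidase digest and masses before trusting a disappearance.

The sheet settles this, however. The enzyme is recombinant and was tested for that very activity. The mannosidase alone also left these peaks in place over the same 16 hours. I can read the digests in the normal way.

1. I will convert retention times to glucose units with the ladder, so that the three sample runs share a scale.
2. I will pair each missing peak with its product. Removing one core fucose should move it about 0.5 units earlier. The product should persist despite the mannosidase, because whatever protected its arms is still attached.
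3. I will compare the area lost with the area gained, allowing for any material already at the product position. This will also show whether a parent peak held more than one component.
4. I will mark each matched parent as fucosylated. Its mannosidase resistance goes in a separate column as evidence about the arms, since core fucose does not protect them.
5. I will integrate the untreated run for the abundances. Percentage fucosylation is 100 times the summed area of the fucosylated peaks, divided by the total glycan area, and these three belong in that sum once paired.
6. I will put the enzyme source, lot and incubation time beneath the table, so that a reviewer can see why the assignments hold.

I see no reason to request extra digests or hold the table for mass spectrometry. The files I have are enough to finish the job.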